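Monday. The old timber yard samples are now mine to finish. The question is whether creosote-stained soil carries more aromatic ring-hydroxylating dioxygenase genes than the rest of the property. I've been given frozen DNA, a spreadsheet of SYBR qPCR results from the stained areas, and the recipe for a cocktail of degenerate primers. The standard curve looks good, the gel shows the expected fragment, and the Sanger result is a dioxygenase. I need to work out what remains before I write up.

A SYBR signal measures double-stranded DNA regardless of which gene it came from. With this cocktail and a whole soil community, I could be counting many unrelated fragments. Those of about the right length would sit in the same band, and if each were rare, Sanger wouldn't reveal them. My instinct was that missed variants make the spreadsheet conservative, but it could well be too high. I have no sound basis for guessing by how much.

Above all, I need two things. One is uncontaminated soil from the property, run in the same way, so that I don't mistake background for enrichment. The other is deep sequencing of products from high, low and clean samples. Every primer in the cocktail gets an adapter, and the recipe's ratios stay as they are.

Once reads arrive, I'll merge them, filter for quality and cluster at around 97% identity. I'll search a general nucleotide database, because I want unrelated genes to show up under their own names. My opening cutoff will be 70% identity and coverage against a known target. I'll still read the annotations and put candidates in a tree with verified dioxygenases and a related outgroup.

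That gives me three bins: target, off-target and unresolved. Per sample, f is target reads over total quality-filtered reads. I'll calculate it again with unresolved reads as target, since some may be undescribed dioxygenases. Does stained soil still beat clean soil after I multiply each count by its f? If not, or if f is small, I'll design primers from the confirmed yard sequences and rerun. I mustn't call the multiplied values corrected, because cleanup and reamplification change the mixture.

If sequencing isn't funded, I'll report apparent copies with a warning about non-specific amplification. I can't call them upper bounds either, given extraction losses and missed variants. Any claim of actual creosote breakdown will need chemical evidence as well.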